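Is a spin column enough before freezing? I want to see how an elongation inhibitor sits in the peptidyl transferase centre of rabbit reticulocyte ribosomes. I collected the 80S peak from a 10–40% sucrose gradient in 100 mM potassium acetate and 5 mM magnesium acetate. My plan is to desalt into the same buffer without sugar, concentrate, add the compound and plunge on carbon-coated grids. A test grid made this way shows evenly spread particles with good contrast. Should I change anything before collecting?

A hasty answer would tell you to put sucrose back, costing you another preparation and some contrast for no expected benefit. That advice belongs to isolated ribosomal subunits, which can aggregate and lose order in their surface rRNA once the sugar is gone. For those, it is sensible to keep roughly 12% while concentrating and 1.2% at freezing.

You collected the 80S peak, so your ribosomes are assembled, and your buffer should keep them that way. Whole ribosomes are routinely frozen without sucrose, and your test grid gives no reason to depart from that practice.

Go ahead with the spin column. Equilibrate it in your buffer, keeping the magnesium at 5 mM, and concentrate the eluate to the level that worked on the test grid. Incubate with the inhibitor, include it in any later dilution so that the site stays occupied, and freeze with the same blotting settings. After collection, classify the ribosomal states as usual, refine with a mask on the large subunit and inspect the pocket for ligand density.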